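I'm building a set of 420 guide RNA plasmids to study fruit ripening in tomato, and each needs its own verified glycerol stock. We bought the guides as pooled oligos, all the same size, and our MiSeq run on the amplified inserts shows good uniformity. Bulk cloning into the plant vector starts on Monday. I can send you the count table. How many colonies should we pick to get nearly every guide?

Your table gives a best case, because cloning can severely skew even uniform inserts. Sequence plasmids scraped from plates holding far more colonies than you will pick, and save sister plates. Choose N picks by averaging 1 − (1 − u·p·q)^N over all guides, where p is scrape frequency (zero if unseen), and pilot clones supply u, the pure, readable fraction, and q, the perfect fraction. Until then, allow for missing half, though evidence for that figure is thin. If the curve plateaus early, remake the missing guides, because extra picking rarely finds them.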